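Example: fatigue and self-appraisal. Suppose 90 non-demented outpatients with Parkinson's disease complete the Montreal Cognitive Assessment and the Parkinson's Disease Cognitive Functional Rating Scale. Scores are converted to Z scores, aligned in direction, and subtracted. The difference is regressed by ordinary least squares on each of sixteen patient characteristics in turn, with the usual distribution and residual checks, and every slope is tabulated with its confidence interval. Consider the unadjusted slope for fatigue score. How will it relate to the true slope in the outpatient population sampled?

The fitted slope will be an essentially unbiased estimate of the population's unadjusted slope. It may fall above or below the true value in this sample, but over repeated samples it would centre on that value, and its 95% confidence interval would cover it about 95% of the time.

Ninety patients may seem few enough to invite small-sample bias. Such bias does affect some methods, including logistic regression with few events. Ordinary least squares, however, is unbiased at any sample size when the relationship is linear and the errors average zero across the predictor's range. Each model here estimates only an intercept and one slope, leaving 88 residual degrees of freedom. Fitting fifteen other models does not alter the fatigue coefficient, and because all slopes are reported, it is not inflated by selection for significance.

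What the sample size governs is precision. With both variables standardized, the standard error would be roughly 0.1 for a weak or moderate association. An estimated slope of 0.3, for example, would have an interval of about 0.1 to 0.5.

The tabulated slope can thus be read at face value, as an estimate of the average difference in cognitive discrepancy per point of fatigue score among these outpatients, with the interval expressing its sampling uncertainty.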